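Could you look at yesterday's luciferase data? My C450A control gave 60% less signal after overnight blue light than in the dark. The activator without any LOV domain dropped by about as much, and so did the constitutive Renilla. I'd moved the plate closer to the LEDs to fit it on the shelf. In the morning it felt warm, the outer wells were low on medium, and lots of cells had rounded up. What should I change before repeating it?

Your plate almost certainly overheated. The warmth, evaporation and rounded cells all fit, and the similar drop in the LOV-free activator and Renilla points to general cell stress. Blue light toxicity may have contributed, since moving closer also raised the dose. This run says nothing reliable about C450A, even after normalisation.

1. Restore the original distance, using another shelf if necessary, and measure the intensity at the plate. About 0.5 to 1 mW/cm² is a sensible start.
2. Pulse the light, for example 10 seconds on and 30 off. AsLOV2 stays active for tens of seconds, so you should keep much of the response.
3. Leave space for airflow and add a fan or heat sink. After a few hours, medium in a dummy plate should be within about 0.5 °C of the dark plate.
4. Fill the outer wells with PBS, use only the inner ones, and top up the incubator's water tray.

Before the full repeat, run one night with just the LOV-free activator and both reporters. Cover some wells with foil on the side facing the LEDs. If those also suffer, heat is still the problem. If only exposed wells suffer, lower the dose and use HEPES-free medium, ideally low in riboflavin, to limit peroxide formation. Go ahead once the cells look normal and raw Renilla is within about 15% of the dark value.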